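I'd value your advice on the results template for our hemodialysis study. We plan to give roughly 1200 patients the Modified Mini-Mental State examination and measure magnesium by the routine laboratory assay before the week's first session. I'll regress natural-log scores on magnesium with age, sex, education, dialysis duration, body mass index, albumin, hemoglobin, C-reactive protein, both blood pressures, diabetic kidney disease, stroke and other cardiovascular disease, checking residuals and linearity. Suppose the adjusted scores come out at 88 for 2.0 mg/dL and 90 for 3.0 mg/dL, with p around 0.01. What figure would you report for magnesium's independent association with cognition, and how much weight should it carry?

Let's imagine the association proves spurious even though our diagnostics looked fine. Residual plots cannot reveal confounding, so we work back to something that lowers both magnesium and cognition. Poor nutrition is the obvious candidate, and we might wonder whether we needed a dedicated nutritional index.

But what would that add? The Geriatric Nutritional Risk Index, widely used in dialysis, is calculated from albumin and weight relative to ideal weight. With albumin and body mass index, we already have essentially its ingredients, while C-reactive protein and hemoglobin capture some of the accompanying inflammation and illness. To erase our result, the nutritional differences left after all that adjustment would have to account for two full points. As a rough illustration, if the remainder cost three points per standard deviation, otherwise similar patients at 2.0 and 3.0 mg/dL would need to differ by two-thirds of a standard deviation. Some attenuation is plausible, but that much is unlikely to come from omitting an index.

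We should also consider the ceiling at 100, since scores bunch near the top and taking logs stretches the low tail. With 1200 patients, skew alone should not upset the inference, and our planned residual checks would expose a few very low scores driving the slope.

So we report the adjusted ratio of geometric mean scores, 90/88, or 1.023. That is about a 2.3% higher score per 1 mg/dL higher magnesium, corresponding to a log coefficient of 0.0225 and two points over this range. A p value near 0.01 implies a rough 95% confidence interval of 0.5% to 4.0%, which we would replace with the fitted one. We can treat this as credible evidence of a modest association independent of the measured covariates. It means little for an individual patient and, being cross-sectional, does not show that raising magnesium would improve cognition.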